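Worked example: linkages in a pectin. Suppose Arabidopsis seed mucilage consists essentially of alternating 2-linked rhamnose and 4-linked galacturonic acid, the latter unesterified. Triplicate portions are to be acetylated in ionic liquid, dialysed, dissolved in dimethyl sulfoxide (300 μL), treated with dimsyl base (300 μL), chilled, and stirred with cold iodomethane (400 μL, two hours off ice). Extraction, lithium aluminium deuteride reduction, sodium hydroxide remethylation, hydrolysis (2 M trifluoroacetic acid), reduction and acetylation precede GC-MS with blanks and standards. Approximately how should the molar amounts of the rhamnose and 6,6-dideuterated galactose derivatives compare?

Methylation analysis was developed largely for neutral glycans, and relies on solubility in dimethyl sulfoxide, stability in base and reasonably complete hydrolysis. Acidic pectins can fail on each count. Here, ionic-liquid acetylation improves solubility, and the base subsequently removes those acetyl groups. Reducing the uronic residues before hydrolysis also converts their acid-resistant linkages into ordinary neutral ones, so poor release should cause little bias.

The more serious possibility is β-elimination at 4-linked galacturonic acid. This requires removal of the C-5 proton, which is easy beside an ester but much harder beside a negatively charged carboxylate. This mucilage is unesterified and therefore meets the dimsyl base in its resistant form. Methyl esters arise only after iodomethane is added, in the cold. That addition supplies about 6.4 mmol against roughly 0.6 mmol of base, assuming 2 M dimsyl, so the base is rapidly consumed and has little time alongside the esters. Substantial loss would require sustained exposure. By the sodium hydroxide remethylation, the esters have already been reduced to alcohols and are no longer vulnerable.

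The two derivatives should therefore be approximately equimolar after correction for detector response. The 2-linked rhamnose gives 1,2,5-tri-O-acetyl-3,4-di-O-methylrhamnitol, and the 4-linked galacturonic acid gives 1,4,5-tri-O-acetyl-2,3,6-tri-O-methylgalactitol carrying two deuteriums at C-6. A modest shortfall of the galactose derivative from incomplete conversion or slight elimination would be unsurprising, but the expected ratio is about 1:1.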